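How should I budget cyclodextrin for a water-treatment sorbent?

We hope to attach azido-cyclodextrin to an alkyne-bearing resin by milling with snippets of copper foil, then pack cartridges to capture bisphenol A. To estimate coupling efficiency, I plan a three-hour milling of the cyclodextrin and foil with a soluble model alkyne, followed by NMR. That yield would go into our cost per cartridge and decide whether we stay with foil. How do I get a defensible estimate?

Find out what the foil can deliver before costing anything, since a single short run could inflate your cyclodextrin budget severalfold. When a bulky tetraphenylethene pair is milled over copper mesh, sodium ascorbate gives about three times the three-hour yield, possibly by liberating Cu(I) from surface oxides. Eight hours with the additive more than doubles that figure. Foil and cyclodextrin are a long way from that system, so let your model reaction show whether they benefit too.

Make sure your azide is stable to heating and impact, and purge residual sodium azide, which makes explosive salts with copper. Set up matched reactions on 0.025 mmol of model alkyne, half with 1.0 equivalent of sodium ascorbate (5.0 mg) and half without. Quantify each kind after three and eight hours using an NMR internal standard.

Drop the foil if both kinds are still poor at eight hours. If either works, carry the clearly helpful changes over to a small portion of real resin, measure its loading, and cost the cartridges from the cyclodextrin consumed per gram of that sorbent.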